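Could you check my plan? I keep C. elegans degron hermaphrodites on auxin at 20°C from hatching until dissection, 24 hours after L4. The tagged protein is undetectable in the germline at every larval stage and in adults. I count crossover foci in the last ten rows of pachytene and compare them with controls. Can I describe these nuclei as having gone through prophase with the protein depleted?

Those rows hold nuclei that entered meiosis earlier and moved down the gonad, slowing as they went. That slowdown matters when auxin arrives partway through the journey, because assuming one row per hour then misplaces where depletion began. Your treatment started at hatching, before any germ cell entered meiosis, so travel speed cannot change the answer. Go ahead with that description. Dissect on schedule, score foci alongside age-matched controls, including auxin-treated animals lacking the degron, and show your evidence of depletion.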